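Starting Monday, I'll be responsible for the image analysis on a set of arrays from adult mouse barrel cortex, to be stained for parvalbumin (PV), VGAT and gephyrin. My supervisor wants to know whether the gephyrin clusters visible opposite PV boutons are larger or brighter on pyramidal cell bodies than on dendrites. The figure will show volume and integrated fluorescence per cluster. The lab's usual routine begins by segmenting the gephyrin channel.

Somata, dendrites and a gephyrin mask together make me pause. That combination goes wrong when the goal is counting PV synapses. In thin-section arrays of this cortex, something like a fifth to a third of the somatic ones show no punctum, compared with about a tenth on dendrites, and the resulting ratio is too small. For such a count, I would use presynaptic markers apposed to GABA-A receptor α1 and check each marker's coverage.

But my figure is about volume and fluorescence per visible cluster. The scaffold is the very thing being measured, and nothing gets converted into a number of synapses. A synapse without a detectable cluster offers no cluster to measure, whether its gephyrin is missing, sparse or hidden from the antibody. That open question doesn't alter my job, and starting from the gephyrin channel is correct.

My steps will be these.

1. I'll image both compartments on the same ribbons with the same exposure, avoiding saturated pixels.
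2. I'll align the sections and trace the pyramidal somata and dendrites.
3. I'll subtract background and segment gephyrin in 3D, with one threshold rule fixed before I look at the comparison.
4. I'll keep clusters that lie on a traced surface opposite a PV/VGAT bouton, and assign each to its compartment.
5. I'll calculate volume as voxel count times voxel volume, and integrated fluorescence as the summed background-subtracted signal within the cluster.
6. I'll summarize each compartment within each mouse and compare the paired values, so that clusters from one animal aren't treated as independent replicates.

The axes will say gephyrin cluster volume and gephyrin cluster fluorescence, and the legend will give the detection threshold. That answers exactly what my supervisor is asking, with no need for another stain. I'll run the lab's routine as it stands.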